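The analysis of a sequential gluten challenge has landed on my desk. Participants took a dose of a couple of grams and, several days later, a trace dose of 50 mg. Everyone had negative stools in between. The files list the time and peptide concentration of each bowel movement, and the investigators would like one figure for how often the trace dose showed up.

Could the earlier gluten still explain these positives? It could, because gram doses are shed intermittently, sometimes returning beyond a week at trace-dose concentrations after days of negatives.

I will credit the trace dose only for positives 0.5–3 days after it that also fall outside the large dose's window, which lasts at least eight days. Cases fitting both remain indeterminate, and I will give two rates, treating them first as hits and then as misses. That eight-day boundary is poorly established, so I will request matching samples from people given the large dose alone.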